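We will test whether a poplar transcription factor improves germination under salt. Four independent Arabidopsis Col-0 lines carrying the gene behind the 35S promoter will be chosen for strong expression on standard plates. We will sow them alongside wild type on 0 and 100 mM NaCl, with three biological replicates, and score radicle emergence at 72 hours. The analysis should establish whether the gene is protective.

Strong expression on standard plates is insufficient evidence, because salt can sharply reduce a 35S-driven transcript, as it does for willow SmAP2-17, probably concealing protection. We will therefore harvest both treatments at 72 hours for qRT-PCR with salt-stable reference genes. For each line, ΔCt is transgene Ct minus mean reference Ct, and retention is 2^−(ΔCt on salt − ΔCt on control). Retention will appear beside germination, with values near one indicating stability. If it falls across lines beyond replicate variation, a negative result will be reported as inconclusive. We will call the gene ineffective only if its transcript persists.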